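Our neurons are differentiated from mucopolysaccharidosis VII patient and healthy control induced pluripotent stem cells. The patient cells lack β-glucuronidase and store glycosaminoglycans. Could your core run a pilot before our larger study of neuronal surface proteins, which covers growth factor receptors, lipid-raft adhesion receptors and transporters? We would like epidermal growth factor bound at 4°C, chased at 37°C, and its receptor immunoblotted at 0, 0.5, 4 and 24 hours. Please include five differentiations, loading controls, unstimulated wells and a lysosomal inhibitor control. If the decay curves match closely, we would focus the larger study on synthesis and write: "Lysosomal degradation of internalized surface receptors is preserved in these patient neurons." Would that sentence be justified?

Let's see what matching curves would have to mean. Loss of the band must reflect lysosomal degradation, the assay must be able to show a delay, and the EGF receptor must speak for the other proteins you care about.

The first looks well covered. Unstimulated wells show whether the loss depends on ligand, and the inhibitor shows whether it depends on lysosomes. As for sensitivity, new synthesis could blur the 24-hour point, and the sampling could miss a modest delay. Still, with clear loss by four hours and five differentiations, I'd expect a large defect to show.

Then there is the step from this receptor to "internalized surface receptors", and nothing in the pilot tests that. The EGF receptor is the customary reporter because ligand drives its ubiquitination and efficient sorting into the internal vesicles of endosomes. Raft adhesion receptors and transporters can enter by other routes, recycle repeatedly, and depend differently on membrane lipids for their sorting.

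Would that matter in these cells? If the only possible defect were a general failure of lysosomal proteases, one cargo might be enough. But β-glucuronidase isn't a protease, so any effect on protein turnover would be indirect. Glycosaminoglycan storage in neurons can cause secondary accumulation of gangliosides and cholesterol, the very lipids that organize rafts. Raft proteins could therefore stall in endosomes while the EGF receptor is cleared on schedule. We don't know that this happens in your neurons, but it is a plausible defect in a class you explicitly plan to study. Turning to synthesis alone could then lead you to misread slow removal as increased production.

So no, matching curves wouldn't justify that sentence or the narrower study. They would support "Ligand-induced lysosomal degradation of the EGF receptor was comparable in patient and control neurons at the times tested."

I'd run the pilot with one addition, a surface-biotinylation chase of a raft adhesion receptor and a transporter from your list, using the same inhibitor control and lasting long enough to see clear loss in healthy neurons. That follows the existing surface pool without interference from new synthesis. Keep degradation in the larger study unless those curves match too, and name the tested proteins in whatever you write.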